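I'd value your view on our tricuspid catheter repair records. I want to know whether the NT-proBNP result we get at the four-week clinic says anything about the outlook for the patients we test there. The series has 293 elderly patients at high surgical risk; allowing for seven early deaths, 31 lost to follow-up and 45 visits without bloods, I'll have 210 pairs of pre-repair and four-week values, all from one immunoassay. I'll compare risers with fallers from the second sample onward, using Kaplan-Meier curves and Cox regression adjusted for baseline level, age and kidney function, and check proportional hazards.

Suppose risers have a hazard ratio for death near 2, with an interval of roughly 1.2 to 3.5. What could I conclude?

You could conclude that the four-week result is prognostic in the patients you test. At the same baseline level, age and kidney function, risers subsequently die at about twice the rate of fallers, with anything from a modest excess to more than a tripling being compatible with your data.

My first thought is the 83 patients without a pair, since they may well differ from the rest. But that would matter if you were describing everyone who has a repair. You're asking about people who reach the clinic and have blood taken, and those are exactly your 210. Starting the clock at the second sample also means nobody is credited with survival time before they could be classified. And although high starting values tend to fall by chance alone, you've adjusted for baseline.

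So, provided proportional hazards holds, I'd report a rise as a marker of worse outlook and a reasonable prompt for closer review, and use the Kaplan-Meier curves to show the absolute difference in survival.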